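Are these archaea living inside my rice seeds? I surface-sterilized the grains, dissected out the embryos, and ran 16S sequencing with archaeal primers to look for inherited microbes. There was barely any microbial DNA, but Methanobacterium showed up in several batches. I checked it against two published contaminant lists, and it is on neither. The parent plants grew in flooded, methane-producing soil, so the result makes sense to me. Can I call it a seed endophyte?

Methanogen sequences can appear in extractions containing no sample at all. Contaminant lists miss them because the surveys behind those lists concentrated on bacteria, so neither your lookup nor the paddy chemistry settles this.

Process final rinses, dissection blanks, extraction blanks, and no-template controls alongside embryos. Sequence everything with your archaeal primers, including apparently empty reactions, and compare each exact variant's unfiltered counts and prevalence. A variant found repeatedly in embryos and never in controls is a probable resident. One similarly represented in controls is a possible contaminant. For now, report the detection with its origin unresolved.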